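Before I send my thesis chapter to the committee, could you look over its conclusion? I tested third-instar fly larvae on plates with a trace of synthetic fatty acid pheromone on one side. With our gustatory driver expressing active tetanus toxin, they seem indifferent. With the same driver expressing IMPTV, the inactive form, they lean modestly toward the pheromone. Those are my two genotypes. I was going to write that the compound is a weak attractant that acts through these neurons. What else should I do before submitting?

Take out "weak" for now. IMPTV larvae can be partly impaired even though their synaptobrevin is uncut, so your modest response could lie between silenced behavior and a stronger normal response. At present, you can write: "IMPTV-expressing larvae showed modest attraction. Normal attraction was not measured and may be greater."

Here is how to settle it.

1. Cross UAS-TNT to the driver's empty landing-site stock, keeping backgrounds matched. These non-expressing offspring are the essential addition.
2. Use them to choose a concentration from a dose series.
3. Test them alongside fresh IMPTV, active-toxin and driver-only larvae.
4. Give each plate one score: (pheromone time − control time)/total time.
5. Compare the non-expressing (B), IMPTV (I) and active-toxin (T) means using Tukey intervals.

Describe the compound's strength from B. Of the full drop, B − T, credit only I − T to blocked transmission, provided expression is comparable. If B − I is tightly estimated near zero, your original baseline holds for this driver and dose. If I is intermediate, say so, and test undriven UAS-IMPTV for insertion, leak or background effects.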